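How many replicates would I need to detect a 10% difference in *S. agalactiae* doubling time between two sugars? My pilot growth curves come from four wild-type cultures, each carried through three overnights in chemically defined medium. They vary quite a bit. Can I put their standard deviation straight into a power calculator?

Redo the pilot first. Defined medium can enrich mutants of the fatty acid repressor FabT within one to three overnights, so your scatter may reflect different genotypes. Extra replicates would not remove any resulting bias. Preculture independent colonies in Todd Hewitt, wash twice in sugar-free defined medium, and transfer directly to the assay plate. Fit log OD after one or two doublings. Sequence *fabT* from whole starting and final populations, watching for mixed peaks, which reveal variants above roughly 15–20%. Then calculate power using the variation among cultures that read as wild type.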